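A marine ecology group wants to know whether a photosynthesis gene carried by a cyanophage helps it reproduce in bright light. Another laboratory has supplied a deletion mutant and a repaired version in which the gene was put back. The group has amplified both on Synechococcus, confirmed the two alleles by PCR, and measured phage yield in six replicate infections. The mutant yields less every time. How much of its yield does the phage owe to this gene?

Most people would subtract the mean log yields and call the difference the gene's effect. To see what that assumes, follow how the stocks arose.

Replication introduces mutations, so a lysate is a mixture. Picking a plaque fixes whatever its founding particle carried. This happens when the mutant is made and again when it is repaired, and later passage adds further changes and chances to confuse tubes. If effects roughly add on a log scale, then:

Observed difference = deletion effect + difference in background effects + assay error.

Replication shrinks only the last term, and PCR at the target says nothing about the middle one. Even an established laboratory's pair can have the correct alleles yet differ by a dozen or more protein-altering mutations. How often this happens is unknown, so examine your own pair.

1. Sequence the whole genomes of the lysates used in the infections, plus the parent if available. Keep further passage to a minimum.
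2. Align all reads to one reference. Find substitutions, indels, large deletions and foreign DNA, confirm the deletion's endpoints, and note unresolved repeats.
3. Record each variant's coding effect and its frequency, which is supporting reads divided by total reads at that site. Intermediate values suggest a mixed lysate.
4. Compare the two lists. A true repair should share essentially all the mutant's near-fixed variants outside the repaired region. Shared variants cannot alone explain the yield gap, but unshared ones might.
5. If only the deletion separates the stocks, the middle term drops out. Attribute the gap to the deletion, allowing for effects on overlapping or neighbouring genes.
6. Otherwise, rebuild both from one clone and resequence, or test whether independent deletion mutants yield poorly while several intact strains do not.

Many stray mutations have no detectable effect, so finding some would weaken the attribution without refuting it. Meanwhile, report the yield gap and say that only the target was verified and other mutations have not been excluded.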